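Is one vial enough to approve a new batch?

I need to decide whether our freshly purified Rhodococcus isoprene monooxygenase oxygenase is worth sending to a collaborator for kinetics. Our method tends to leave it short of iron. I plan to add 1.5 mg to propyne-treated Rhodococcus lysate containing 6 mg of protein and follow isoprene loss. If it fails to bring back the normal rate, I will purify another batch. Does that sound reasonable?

That one vial could make you reject active protein. You would be adding 0.25 mg per mg of lysate protein, a loading at which iron-deficient oxygenase fails to bring back the normal rate, even though about 0.1 mg per mg does. Your main test should therefore contain 0.6 mg.

Prepare pairs of vials with 0, 0.15, 0.6 and 1.5 mg of oxygenase. Give each the same lysate, and make up the volume differences with storage buffer. Include mock-treated lysate to show what full recovery looks like. Your batch may peak somewhere other than 0.6 mg, so continue upward if the top dose is also the fastest. If your collaborator wants a specific activity, take it only from doses where the background-subtracted rate scales with the amount added.

Should every dose fail, I would next try oxygenase, ferredoxin and coupling protein together at 5 µM each, beside a vial given just the two partners. That mixture helps in untreated lysate, though I can't promise it will after propyne. For now, keep the batch, and send it if any dose gives reproducible consumption clearly above background.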